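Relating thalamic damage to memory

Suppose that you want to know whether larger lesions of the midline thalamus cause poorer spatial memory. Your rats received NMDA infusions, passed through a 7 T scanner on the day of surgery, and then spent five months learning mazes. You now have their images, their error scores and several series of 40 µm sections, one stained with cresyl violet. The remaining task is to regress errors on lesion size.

Stain a spare series for NeuN and use the neuron-free volume as your predictor. Choose a random starting section, outline the zone lacking neurons, gliosis included, on every fourth section, and multiply the total area by 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error exceeds 7%. Where tissue has collapsed, also compare spared volume with that of shams.

The existing slides could distort your slope. Cresyl violet shows glia as well as neurons, and low-power outlines miss about half the damage, with greater losses after five months. Each deficit would be attributed to too little injury.

The scans answer a different question. T2 brightness at 7 T is sharp and most extensive one hour after NMDA, and barely appears with vehicle, so it identifies which infusions worked. However, it covers about five times the eventual lesion, by a factor too inconsistent for your regression.

Because laboratories report mixed findings, trace several of your brains with both stains, and confirm that weak scans correspond to failed lesions before excluding any rat.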